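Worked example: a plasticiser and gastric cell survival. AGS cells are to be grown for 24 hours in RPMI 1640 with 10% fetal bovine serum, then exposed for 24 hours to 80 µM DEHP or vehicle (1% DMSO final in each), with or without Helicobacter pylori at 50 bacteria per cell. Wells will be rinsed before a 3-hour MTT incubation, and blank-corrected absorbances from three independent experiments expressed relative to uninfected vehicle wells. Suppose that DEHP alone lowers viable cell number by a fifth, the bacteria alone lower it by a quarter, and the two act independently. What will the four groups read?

Let's set uninfected vehicle wells to 100. Independent effects multiply the surviving fractions, so we have 0.80 for DEHP, 0.75 for bacteria and 0.80 × 0.75 = 0.60 for both. We then ask whether absorbance will follow those numbers.

First, 1% DMSO is about 140 mM and could modestly slow growth over 24 hours. But every group receives it, so if it costs, say, 10%, that factor cancels on normalisation. To distort the comparison, it would have to change sensitivity to a treatment substantially. That is unlikely at this dose, and our stated effects already apply in its presence.

Next, live bacteria can reduce MTT too. Fifty bacteria at roughly 0.5 femtolitres each total 25 femtolitres, against roughly 2,000 for one AGS cell, or about 1%. Even allowing for some growth and greater activity per volume, rinsing removes most unattached bacteria, so we expect a few percentage points at most against a 25-point loss.

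Finally, could the dye run out? A typical well with 100 µL at 0.5 mg/mL holds about 120 nmol of MTT, while an absorbance near one corresponds to roughly 20 nmol of formazan. At ordinary subconfluent densities, we have ample substrate for three hours, and the signal should be approximately proportional to cell number.

We therefore expect about 100% for vehicle, 80% for DEHP alone, 75% for H. pylori alone and 60% for the combination. That combined 40% loss is what independence predicts and would not indicate synergy.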